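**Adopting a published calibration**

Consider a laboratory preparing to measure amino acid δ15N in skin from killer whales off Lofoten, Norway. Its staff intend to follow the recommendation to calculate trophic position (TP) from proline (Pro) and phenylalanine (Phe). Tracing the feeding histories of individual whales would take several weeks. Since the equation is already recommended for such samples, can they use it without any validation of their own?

They need their own check. Their starting point is sound: in Norwegian killer whale skin, TP = 1 + (Pro − Phe − 3.1)/4.5 gives plausible values, while the conventional glutamic acid equation, TP = 1 + (Glu − Phe − 3.4)/7.6, falls about two levels short. However, laboratories obtain differing results. The proline equation can misorder species, and in killer whale teeth it can place mammal-eaters beneath fish-eaters.

To validate it, select known-diet animals, preferably two contrasting groups, since one group tests only the level. Predict each group's TP by adding one to its diet-weighted mean prey TP, and compare both equations with those predictions. Propagating the constants' uncertainties (3.1 ± 1.7‰ and 4.5 ± 2.2‰) gives a standard deviation near 1.5 levels at TP 4. Confine comparisons to one population and tissue.

Where TP overlooks modest dietary contrasts, threonine is an unreliable substitute. The first thing to try is clustering multi-amino-acid profiles, likewise validated against known diets.

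Reject the proline equation if it inverts the groups, keep it as a relative index if only the order agrees, and adopt it if the levels agree too.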